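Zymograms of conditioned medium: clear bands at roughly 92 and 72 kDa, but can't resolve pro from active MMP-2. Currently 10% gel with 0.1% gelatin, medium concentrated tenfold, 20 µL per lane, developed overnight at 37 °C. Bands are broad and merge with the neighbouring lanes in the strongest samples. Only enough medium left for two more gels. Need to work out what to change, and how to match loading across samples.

I'm most likely overloading, so I'll dilute first.

1. On gel one, I'll run twofold dilutions of my strongest sample, from 1:2 to 1:32, plus my weakest. APMA-treated medium (1 mM, 1 hour, 37 °C) will mark active MMP-2, near 62 kDa.
2. I'll use 8% acrylamide, keep 0.1% gelatin, and run cold until the 50 kDa marker nears the bottom, with unheated, non-reduced samples.
3. I'll match loading to cell number or lysate protein at harvest, correcting for concentration factor. Failing that, I'll use medium protein, if serum-free.
4. Gel two gets all samples at the best dilution, with identical overnight development and spacer lanes.

If only the APMA control shows the lower band, my samples contain little active MMP-2, and I'll check cell lysates next.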